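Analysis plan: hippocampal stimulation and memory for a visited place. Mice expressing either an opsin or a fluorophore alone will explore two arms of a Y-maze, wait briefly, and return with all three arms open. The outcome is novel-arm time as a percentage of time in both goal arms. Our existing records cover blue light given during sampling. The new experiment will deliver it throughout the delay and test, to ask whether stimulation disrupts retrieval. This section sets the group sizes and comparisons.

The natural starting point is to calculate power from our existing control mean. We will not do so, because light during the delay and test can bring even opsin-free mice to chance, although they perform well after sample-phase light. Flashes during scoring may distract them. The evidence is limited and the cause unconfirmed, so we will check in our own apparatus.

1. We will provisionally assume a control preference of 50–55%.
2. We will pilot separate groups of tethered, opsin-free mice with no light, sample light, and delay-plus-test light.
3. We will proceed only if the last group clearly exceeds 50%. Otherwise, we will change the task.
4. That group's mean and standard deviation (SD) will set the group size, n ≈ 16 × SD²/D², for 80% power at a two-sided 5% level. Here D = f × (mean − 50), and f is the fraction of preference we expect to remove.
5. The final analysis will test controls against 50% within each schedule before comparing groups. If every group is at chance, we will report a failed assay and draw no conclusion about retrieval.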